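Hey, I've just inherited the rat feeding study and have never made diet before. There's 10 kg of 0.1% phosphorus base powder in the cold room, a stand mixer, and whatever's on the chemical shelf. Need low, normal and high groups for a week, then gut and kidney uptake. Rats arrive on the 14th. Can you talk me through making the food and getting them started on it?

I'd make roughly 0.1%, 0.6% and 1.2% phosphorus diets, blending dibasic and monobasic phosphate to match pH. Monobasic alone adds acid, which matching sodium won't correct and which may alter gut uptake. That effect is uncertain and varies between labs, so if uptake rises on high phosphate, compare acidic and matched diets side by side. First check the base's expiry and that it's otherwise complete, including calcium (usually 0.5 to 0.6%).

For each kilogram, use 941 g base. For low, add 35.4 g KCl, 8.6 g NaCl and 15 g sucrose. For normal, add 18.9 g K2HPO4, 8.1 g NaH2PO4, 19.2 g KCl, 4.7 g NaCl and 8.1 g sucrose. For high, add 41.3 g K2HPO4 and 17.7 g NaH2PO4. Weights are anhydrous, so multiply NaH2PO4 by 1.15 for monohydrate or 1.30 for dihydrate, using correspondingly less base. Potassium is matched but high (about 2%) and chloride will differ, so check urine pH and blood bicarbonate. Check the previous recipe if you're extending old data.

Three kilograms feeds about twelve rats for a week, allowing for spillage. Grind the additions, blend into a cupful of base, then keep doubling with base and mix for 15 minutes. Make low first to avoid carryover. Measure pH in identical water slurries of small trial batches, adjusting the phosphate ratio and balancing salts until all three diets agree. Refrigerate sealed, and freeze samples for phosphorus analysis.

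Give the rats a week to settle on chow, introducing powder jars with normal diet for the last three days (budget for this). Randomise by weight and stagger starts to match uptake days. Offer 25 to 30 g each daily, recording intake, weight and stools. Call the vet about persistent diarrhoea or weight loss approaching 10%. Collect tissues at a consistent hour, since transporters respond to recent feeding.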